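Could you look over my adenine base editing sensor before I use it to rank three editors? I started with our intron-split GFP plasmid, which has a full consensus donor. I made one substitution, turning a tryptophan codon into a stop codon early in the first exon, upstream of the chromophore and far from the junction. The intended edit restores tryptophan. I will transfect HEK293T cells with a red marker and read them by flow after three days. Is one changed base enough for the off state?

A quick verdict might reject your sensor for having only one mutation in an intron-split reporter, and that would cost you a needless round of cloning. That concern belongs to sensors switched off at the splice donor. With consensus flanks, one change in the first two intron bases can leave a large fluorescent population, probably because U1 still pairs and the plasmid is abundant. Those designs need a second hit in the donor or a flank.

Your substitution stops translation before the chromophore. Even perfectly spliced RNA will encode a short, nonfluorescent fragment, so donor strength cannot rescue it. One base should be enough, and you can validate the sensor in the ordinary way.

1. Sequence the plasmid and confirm that your guide places the target adenine within each editor's window.
2. Transfect the sensor without editor, alongside the parent and a marker-only sample. Expect the sensor to be near background. This also checks for any stop codon readthrough in your cells.
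3. Include the guide with nickase alone, to establish that any signal requires the deaminase.
4. Run the three editors in replicate wells, holding the amounts of sensor, guide and total DNA constant.
5. Gate on live, single, red cells and apply one green threshold throughout. Divide the percentage positive with each editor by the percentage positive for the parent, which is identical to your intended edited product.
6. Report green intensity as well. A cell holds many plasmids and can turn positive when only some are repaired, so the percentage may saturate and hide differences between editors.
7. Sequence the edited reporters. If neighboring bases also change, clone those products and check their fluorescence, since a damaging bystander edit can make an active editor look weak.

Keep the construct you have and go ahead with the ranking.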